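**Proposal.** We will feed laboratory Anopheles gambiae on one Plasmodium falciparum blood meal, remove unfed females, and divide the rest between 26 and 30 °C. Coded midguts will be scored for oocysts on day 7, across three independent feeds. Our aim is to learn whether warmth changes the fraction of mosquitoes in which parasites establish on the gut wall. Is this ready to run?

**Review.** Scoring an early stage under stress can exaggerate success, because later stages may still fail. Here, only about one oocyst carrier in seven develops salivary gland sporozoites at 30 °C, against nearly all at moderate temperatures. A claim about infectiousness would therefore need its own estimate of that conversion.

But the error requires a further step between what is scored and what is claimed, and this proposal has none. It asks about establishment, which oocysts show directly. Run it as written, compare oocyst prevalence between temperatures with feed as a blocking factor, and report the result as the effect of warmth on establishment.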